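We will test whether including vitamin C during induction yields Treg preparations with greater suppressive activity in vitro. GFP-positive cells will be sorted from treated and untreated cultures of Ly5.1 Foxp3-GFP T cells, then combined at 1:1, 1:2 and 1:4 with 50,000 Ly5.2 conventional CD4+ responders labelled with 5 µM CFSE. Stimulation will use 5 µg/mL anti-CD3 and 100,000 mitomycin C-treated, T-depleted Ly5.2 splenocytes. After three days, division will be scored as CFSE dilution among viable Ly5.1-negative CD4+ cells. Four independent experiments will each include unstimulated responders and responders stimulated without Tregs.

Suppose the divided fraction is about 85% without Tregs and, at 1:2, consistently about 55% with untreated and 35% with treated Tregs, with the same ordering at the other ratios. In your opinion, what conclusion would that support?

GFP and CFSE share a detection channel, so Tregs could resemble responders that have diluted their dye. To affect the score, however, they would have to fall in the Ly5.1-negative gate, and these Tregs are Ly5.1-positive. Congenic staining normally separates the populations cleanly, and a few misplaced events could not produce a 20-point difference. The splenocytes share Ly5.2 with the responders, but they are T-depleted and identical in both arms.

Sorting on GFP means that equal numbers of Foxp3-expressing cells are compared, so the difference is not simply a higher induction yield. The unstimulated responders locate the undivided peak, and 85% division without Tregs confirms effective stimulation. Against that baseline, untreated Tregs at 1:2 reduce the divided fraction by about 35%, and treated Tregs reduce it by about 59%. The ordering holds at all three ratios and is consistent over four independent experiments.

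The result supports the conclusion that including vitamin C during induction yields Treg preparations with greater in vitro suppressive activity for the same number of cells added.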